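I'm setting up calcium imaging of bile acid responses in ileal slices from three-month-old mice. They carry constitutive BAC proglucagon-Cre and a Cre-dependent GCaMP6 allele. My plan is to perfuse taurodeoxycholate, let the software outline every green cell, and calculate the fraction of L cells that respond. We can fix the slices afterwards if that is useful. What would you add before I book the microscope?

Add a check of each cell's identity. In adult mouse small intestine, this driver also labels GLP-1-negative mesenchymal cells in villus cores, so outlining everything green can put stroma into your L-cell fraction.

First, stain sections from three-month-old GCaMP littermates, with and without Cre, for the reporter and GLP-1. Score the lamina propria separately. Additional co-stains with vimentin and α-smooth muscle actin are a workable way to characterise labelled cells there, although each detects only some.

Then fix your recorded slices, stain for GLP-1 and match the cells to the movies. Use position, shape and hormone staining together. Your fraction is responding epithelial, GLP-1-positive cells divided by all recorded epithelial, GLP-1-positive cells.

Why would stroma carry GCaMP at all? The cells might descend from proglucagon-expressing epithelium through epithelial-mesenchymal transition, or from mesenchymal precursors that express Cre briefly or weakly. Their origin is unsettled, and your analysis doesn't depend on it, since they aren't L cells in either case. Keep their traces out of the L-cell pool.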